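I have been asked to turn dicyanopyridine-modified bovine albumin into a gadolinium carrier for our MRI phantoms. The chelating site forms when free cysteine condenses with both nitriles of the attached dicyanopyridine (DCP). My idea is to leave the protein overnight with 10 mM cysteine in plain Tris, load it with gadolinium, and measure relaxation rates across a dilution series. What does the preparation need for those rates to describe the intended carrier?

A phantom's relaxation rate reflects all the gadolinium in it, whether properly chelated, stuck elsewhere on albumin or free. I would therefore get contrast even from a failed preparation.

My draft invites that failure. With DCP on GB1, overnight treatment with 10 mM cysteine leaves both nitriles untouched in salt-free buffer, and 300 mM NaCl gets only one to react, perhaps by screening repulsion involving cysteine's carboxylate. Raising cysteine to 0.5 M in that salt finishes both within half an hour. The same mixture gives nearly full conversion on ERp29 and maltose binding protein, so it is my starting point for albumin.

I will exchange into 50 mM Tris-HCl with 300 mM NaCl, then combine 50 µM protein with 0.5 M cysteine and 10 mM TCEP, which prevents cystine precipitation. The mixture, adjusted to pH 7.5, gets 30 minutes at 25 °C.

Next I will compare intact masses against the starting DCP-albumin, where 104 Da extra means half a job. Only material that has gained 208 Da will go on to cleanup and gadolinium loading.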